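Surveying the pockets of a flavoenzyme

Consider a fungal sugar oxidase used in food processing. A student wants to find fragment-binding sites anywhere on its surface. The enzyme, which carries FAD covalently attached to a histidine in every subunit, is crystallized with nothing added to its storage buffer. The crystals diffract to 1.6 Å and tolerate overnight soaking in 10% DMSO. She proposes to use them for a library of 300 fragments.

Crystals grown without added cofactor cause trouble when the cofactor site is empty and its loops vary from crystal to crystal. PanDDA then reports loop movement as events, and co-crystallization with saturating cofactor is the usual remedy. Here, however, every subunit holds covalently attached FAD. The enzyme is already in its holo form, and soaking cannot wash the flavin out, so extra FAD would serve no purpose. The student should proceed with her existing crystals, collect the customary solvent-only datasets, soak the library and inspect the event maps as usual.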